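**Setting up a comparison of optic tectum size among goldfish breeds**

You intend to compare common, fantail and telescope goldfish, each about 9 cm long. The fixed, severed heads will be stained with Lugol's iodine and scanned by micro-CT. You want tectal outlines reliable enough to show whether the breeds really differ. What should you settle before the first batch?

**Possible fault.** Checking only for artefacts from bone and teeth overlooks the lenses, which stain densely and can disturb the image too. So far the evidence amounts to anecdotes involving goldfish and bamboo sharks.

**Prevention.** If whole eyes are not required, remove both lenses ahead of staining in every breed. Open each corneal margin with a small cut, divide the suspensory ligament and lens muscle, and withdraw the lens. The eye cup stays behind.

**When eyes matter or a fish is irreplaceable.** Before cutting it, stain an expendable head and scan it intact. Take out the lenses and rescan immediately, holding every setting constant. Compare the tectum in the two scans.

**Staining.** Begin with 1% iodine and 2% potassium iodide (both w/v) in water. Give each head 50 mL, stirred at room temperature and refreshed daily, for 4 days. This permits segmentation, though it may not be optimal. Scan at each change and judge readiness by a sharply bounded, fairly uniform tectum, since regions stain at different rates.

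**Checks.** Slices beside the orbits should show neither streaks nor skewed grey values. Apply a shrinkage correction specific to each region measured. Brain width falls by around a sixth, but individual regions lose from a tenth to a quarter.

**Why would a lens disturb the scan?** Most likely it holds enough iodine to harden the beam, stripping out lower-energy X-rays so that the reconstruction assigns the wrong grey values. Low voltage might contribute, and the effect might be too local to reach the tectum. Lens removal gives usable scans at little cost, but its advantage over higher voltage, filtration or software correction remains unproven.

**Decision.** Remove the lenses if the eyes are expendable. Otherwise, keep the eyes whole when the test leaves the tectum unchanged, and remove lenses from all dissectible heads when it clears artefacts there.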